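**What else is in the number?**

Phosphate crosses the gut wall both by seeping between cells and by riding carriers. Even saturated carriers keep working, so a physiologist who treats the whole flow as seepage overestimates how permeable the wall is.

Non-infectious virus-like particles are often quantified as the structural protein that a centrifuge collects. A mutant unable to assemble can still seem productive, probably because membrane-bound aggregates are collected too. In each case, one contributor receives the credit for several.

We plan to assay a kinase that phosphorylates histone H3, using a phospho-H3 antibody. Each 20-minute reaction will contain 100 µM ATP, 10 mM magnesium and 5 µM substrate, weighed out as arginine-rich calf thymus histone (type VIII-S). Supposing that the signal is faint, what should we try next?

The substrate concentration is another undivided total.

| Total | Credited to | Also includes |
|---|---|---|
| Phosphate flow | Diffusion | Carrier transport |
| Pelleted protein | Particles | Probably aggregates |
| Powder mass | H3 | Other histones |

The reaction therefore holds less substrate than stated, and a sound enzyme could be judged feeble. Here, conveniently, the mixture can simply be replaced.

Type VIII-S is no substitute for H3: H4 and H2 variants dominate its LC-MS/MS profile, although lots may differ. Try recombinant H3 at 76.5 mg/L, which is 5 µM. The signal should rise if substrate was limiting. Record VIII-S by mass as mixed core histones, and examine the lot by LC-MS/MS, backed by an immunoblot against purified H3, whose short tryptic peptides are easily missed.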